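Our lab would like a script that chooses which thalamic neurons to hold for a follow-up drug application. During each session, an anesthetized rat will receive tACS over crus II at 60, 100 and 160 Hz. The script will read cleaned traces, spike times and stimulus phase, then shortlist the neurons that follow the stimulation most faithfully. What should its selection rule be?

Each spike contributes a vector exp(iθ) at its phase θ. Around 100 Hz, these neurons often fire at two opposite phases, and exp(iθ) + exp(i(θ + π)) = 0. Ranking by PLV1 = |mean(exp(iθ))| alone would therefore discard excellent candidates. Squaring each vector removes the sign difference, giving PLV2 = |mean(exp(2iθ))|.

Have the script calculate both at every frequency and keep neurons whose larger score tops a workable threshold of 4.2/√N for N spikes. Where PLV2 wins, inspect waveforms and residual artifact across phases, fixing and rescoring as needed. Then shortlist by the larger score.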